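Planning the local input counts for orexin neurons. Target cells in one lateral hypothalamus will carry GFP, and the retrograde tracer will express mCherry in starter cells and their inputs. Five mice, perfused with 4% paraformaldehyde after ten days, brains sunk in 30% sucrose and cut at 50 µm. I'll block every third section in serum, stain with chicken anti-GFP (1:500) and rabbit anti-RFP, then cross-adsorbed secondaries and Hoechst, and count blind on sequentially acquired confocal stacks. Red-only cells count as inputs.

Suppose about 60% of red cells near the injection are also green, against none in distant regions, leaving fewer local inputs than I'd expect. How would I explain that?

The obvious reading is that the double-labelled cells are the starter population. Starters carry GFP and receive the mCherry tracer, so they should be both green and red, and they should sit around the injection. Distant inputs receive only the tracer and should be red alone. A 60% overlap locally leaves about two red-only cells for every three double-labelled ones, simply because this is where all the starters are concentrated.

That reading would fail if the green signal in red cells were false, through bleed-through or antibody cross-reaction, since real inputs would then be discarded as starters. There is little room for that here. GFP and mCherry are different enough in sequence that these primaries normally distinguish them well, the hosts differ, the secondaries are cross-adsorbed, and the channels are acquired sequentially. The distant cells provide the most direct check. They contain the same mCherry and go through the same staining and imaging, so if red produced green, some of them would be green too, and none is. Separate cells lying above one another could merge in a projection of a 50 µm section, but confocal stacks resolve cell bodies in depth, and Hoechst lets me assign both colours to a single nucleus.

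The counting rule also determines what the local number means. An orexin neuron that carries GFP and picks up tracer from a neighbouring starter will be double-labelled, so the red-only count measures inputs from outside the GFP-marked population. Any connections within that population fall among the 60%.

The straightforward explanation holds. The overlap is real and reflects tracer-labelled target cells concentrated at the injection site. I will report those cells separately and count the remaining 40% as the labelled local inputs, giving the ratio of red-only to double-labelled cells for each of the five mice.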